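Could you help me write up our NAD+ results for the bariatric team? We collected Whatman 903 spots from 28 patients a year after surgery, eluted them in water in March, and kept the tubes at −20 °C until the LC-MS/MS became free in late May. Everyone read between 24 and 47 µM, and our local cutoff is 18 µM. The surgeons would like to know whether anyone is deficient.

Reporting that nobody is deficient could miss patients who need care. NAD+ falls on cards, but in frozen water eluates it can double or nearly triple, so your 24 µM might have started at 12. The increase is poorly characterised in deficient patients and too inconsistent to correct.

Tell the surgeons these results are inconclusive. Collect again on guanidinium-coated cards, refrigerate them, and elute promptly in water with labelled internal standard. Add two volumes of acetonitrile before freezing, and check borderline patients against immediately extracted blood. Adding solvent to the March tubes cannot rescue them.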